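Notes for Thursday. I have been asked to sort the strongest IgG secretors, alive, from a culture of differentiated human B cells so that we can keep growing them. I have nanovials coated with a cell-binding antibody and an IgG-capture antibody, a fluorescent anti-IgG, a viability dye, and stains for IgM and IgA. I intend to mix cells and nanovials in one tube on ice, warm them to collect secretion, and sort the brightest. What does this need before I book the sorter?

The sort only works if the IgG on a nanovial came from the cell inside it, and the weak point is loading. Everything shares one liquid then, and the capture antibody binds IgG whoever released it. I would like to trust the ice, but with cultured human B cells, nanovials holding IgM-positive cells pick up IgG signal even after cold loading. Stray IgG from other cells is the likely source, though cross-reactive binding could also explain it. Ordinary washes won't strip captured IgG, so I have to act before cells and nanovials meet.

That means one more reagent, a soluble anti-IgG, separate from both the coating and my fluorescent stain. Having it in the liquid during loading reduces the false signal.

1. I will suspend 244,000 cells in 50 µL and add 5 µL of soluble anti-IgG, giving 25 µg/mL in that small suspension.
2. Without washing, I will mix the cells on ice with about 1.4 nanovials per cell, which is roughly 340,000 nanovials.
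3. I will add 1 mL of biotin-free medium and leave the tube undisturbed on ice for one hour.
4. I will collect the nanovials on a strainer and rinse twice with 1 mL of wash buffer. This removes free cells and the blocker, which could otherwise compete for the secretion I want once the cells are warm.
5. I will recover the nanovials into warm, blocker-free medium and rotate them for 30 minutes at 37 °C. That is enough to tell secretors from non-secretors, and longer capture appears to reduce dynamic range for these cells.
6. I will stain on ice for captured IgG, IgM, IgA and viability.

I expect lower background, with some still left. At the sorter I will look first at nanovials holding IgM- or IgA-positive cells in the same sample, then collect the live cells whose IgG signal stands furthest above them.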